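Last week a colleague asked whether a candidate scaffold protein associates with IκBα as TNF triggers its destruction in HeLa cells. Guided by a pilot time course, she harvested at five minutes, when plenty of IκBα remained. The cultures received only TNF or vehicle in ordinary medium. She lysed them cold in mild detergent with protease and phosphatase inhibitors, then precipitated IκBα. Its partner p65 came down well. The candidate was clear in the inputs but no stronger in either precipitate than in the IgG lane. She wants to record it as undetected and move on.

Start by checking what the living cells were exposed to, because that decides how this negative can be read. People often protect a disappearing bait with a proteasome inhibitor such as MG-132. That treatment can weaken a real interaction even while it improves recovery of the bait and a familiar partner. The evidence for this is thin, but it justifies repeating a negative from inhibited cells with and without the drug, side by side.

Her cells received only TNF or vehicle. She kept enough bait by harvesting early, so complexes formed while the proteasome was working normally. The protease and phosphatase inhibitors arrived at cold lysis, where they protect the extract. There is no drug pretreatment to account for, and the ordinary review applies.

1. Confirm that the stimulus worked. Her pilot should show IκBα falling at later times, with the chosen harvest early in that response.
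2. Confirm that the candidate was available and detectable. Its clear input bands establish this.
3. Confirm that the precipitation recovered bait and could preserve a complex. Look for IκBα in both precipitates, alongside the p65 she has already seen.
4. Check that the IgG control used an equal amount of TNF-treated lysate and that the exposures were not saturated.
5. For each condition, subtract background from the candidate signal and divide by the precipitated IκBα signal. Since the candidate does not exceed the IgG lane, there is no specific signal to compare.

If those routine checks hold, her reading is right. She can write, "The candidate was not detected in IκBα precipitates after five minutes of TNF or vehicle under these lysis conditions." As with any co-immunoprecipitation, a weak or fleeting contact could have been missed, and that wording allows for it. She needs no additional treatment arms and can go on to her next candidate.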